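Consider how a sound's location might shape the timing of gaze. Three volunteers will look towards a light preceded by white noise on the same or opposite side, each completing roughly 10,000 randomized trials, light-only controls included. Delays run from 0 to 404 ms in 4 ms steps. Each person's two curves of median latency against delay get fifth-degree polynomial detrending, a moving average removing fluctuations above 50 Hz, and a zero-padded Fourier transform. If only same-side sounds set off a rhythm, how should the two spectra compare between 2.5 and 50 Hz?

Your 102 delays sample at 250 Hz, comfortably covering 50 Hz, with a true resolution near 2.5 Hz. You have roughly 45 trials per point, so a latency SD of around 30 ms gives each median an error of 5–6 ms. That makes the noise roughly 1 ms in amplitude per frequency, which a sustained oscillation of 3–5 ms would clearly exceed.

Could the processing manufacture a peak? Detrending removes much of the variation below roughly 6 Hz, and smoothing progressively attenuates the upper band, leaving a broad hump even in pure noise. Zero-padding only interpolates, though it makes random bumps look tidy. However, both curves receive identical processing and similar trial counts, and randomization spreads fatigue across delays. These steps therefore shape both spectra alike and cannot systematically favour the same side. They mainly cost sensitivity near the band edges.

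You should expect the same-side spectrum to show a peak at the rhythm's frequency, rising above an opposite-side spectrum that contains only filtered noise, with the two broadly similar elsewhere. The frequency may differ between volunteers. Judge each person's excess against delay-shuffled residuals passed through the same processing, since the background will not be flat.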